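A hasty reader takes a pale bacterial spot on Congo red agar to mean that the strain secretes little polysaccharide. Yet the dye can inhibit mutants with weakened envelopes, so the spot may be pale because less has grown there to stain.

Similarly, a genetic driver line used to label fly neurons can show branches shorter than those seen with other lines, possibly because it harms the cells. Examining more brains only repeats the error. In both cases, the means of observation appears to help create the thing observed.

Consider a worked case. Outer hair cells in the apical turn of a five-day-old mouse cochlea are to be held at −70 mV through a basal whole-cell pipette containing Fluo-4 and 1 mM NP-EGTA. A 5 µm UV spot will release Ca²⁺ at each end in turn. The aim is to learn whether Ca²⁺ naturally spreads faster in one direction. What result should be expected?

Here too, every specimen is seen through something able to change it. The cage, like the dye, has an activity of its own: it chelates Ca²⁺. The pipette removes native buffers and continually renews the cage, probably forming a sink at the base. Expect spread toward the base to look about half as fast as spread toward the apex. Like the shortened branches, this will recur convincingly, although intact cells show little directional difference.

Direction should therefore be measured in unpatched cells, even at the cost of unknown concentrations. Incubate explants for 40 minutes at 37°C with 20 µM each of NP-EGTA AM and Fluo-4 AM in DMEM containing 250 µM sulfinpyrazone. Rinse three times in L-15, image at once, and compare directions within a loading batch at similar response amplitudes.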